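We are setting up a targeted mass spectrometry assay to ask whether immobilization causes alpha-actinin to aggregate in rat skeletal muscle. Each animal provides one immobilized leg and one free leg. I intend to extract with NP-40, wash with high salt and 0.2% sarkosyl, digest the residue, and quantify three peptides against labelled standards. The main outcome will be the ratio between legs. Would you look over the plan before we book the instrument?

Measure aggregation in a more stringently washed pellet, after showing that it loses actin and keeps a known aggregate. Your proposed residue will contain actin filaments, probably carrying abundant functional alpha-actinin. Digestion yields the same peptides from either pool, so loss of normal binding could lower your ratio while aggregation increases. Pairing the legs cannot correct that.

Start from these conditions, using 50 mM HEPES at pH 7.5 and 0–4 °C, and carrying the pellet forward.

1. Extract a 10% homogenate twice in 0.5% Triton X-100, spinning at 20,000 × g for 20 minutes each time.
2. Switch to 130,000 × g for 45 minutes for all remaining spins, and wash twice with 1.6 M sucrose plus 0.5% Triton.
3. Digest for 16 hours with DNase I at 40 units/mL in 1 M NaCl, 20 mM magnesium chloride and 30 mM calcium chloride. Pellet, then wash without enzyme.
4. Extract twice with 0.5% sarkosyl.
5. Solubilize in 8 M urea and 1% SDS. Remove the SDS and dilute or remove the urea before adding trypsin.

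Spend your first instrument session on pilot tissue, monitoring actin and a known aggregate. Intensify the washes until actin is indistinguishable from background, and relax them if the aggregate goes too. Muscle is rich in actin and may need adjustment beyond extra sarkosyl. Expect some loss of true aggregates.

Then assay whole homogenate, your original residue and the stringent pellet from each leg. Should the stringent signals be unquantifiable, call them detected or undetected while blinded, and compare proportions with a paired test. Check whether detection accompanies lower signal in the mild residue, including within each condition. With unchanged totals, that would suggest redistribution into aggregates, though it would not establish it.

This concern is extrapolated from limited evidence on another actin-binding protein. Measuring all three fractions will show whether it holds for yours.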